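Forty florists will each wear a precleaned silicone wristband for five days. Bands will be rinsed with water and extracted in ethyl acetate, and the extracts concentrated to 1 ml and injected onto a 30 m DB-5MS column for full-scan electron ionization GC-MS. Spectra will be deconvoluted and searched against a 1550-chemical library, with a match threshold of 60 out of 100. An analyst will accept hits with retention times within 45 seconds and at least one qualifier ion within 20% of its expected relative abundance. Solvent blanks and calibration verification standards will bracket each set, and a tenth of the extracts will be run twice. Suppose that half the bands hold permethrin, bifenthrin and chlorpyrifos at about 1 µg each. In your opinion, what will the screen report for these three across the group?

The screen will probably report these pesticides in fewer than the twenty bands that hold them, with the most misses in the dirtiest extracts.

Each would be at about 1 ng/µl, which is readily identified in clean solvent. However, five days of wear can load a band with roughly milligram amounts of skin oils and cosmetics. Water removes little of this, ethyl acetate extracts it well, and there is no cleanup, so background peaks could exceed the targets a hundredfold or more. Palmitic acid elutes near chlorpyrifos, while oily esters and plasticizers crowd the later region containing the pyrethroids.

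Deconvolution handles modest overlap, but overload on this scale buries weak ions and shifts retention times, so even a match threshold of 60 can fail. Blanks and standards contain no such matrix, and duplicate injections can simply repeat a miss.

Add a solid-phase cleanup, such as C18, and spike worn-band extracts at 1 µg to measure how often each pesticide is found. Until then, a nondetection should not be read as absence.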